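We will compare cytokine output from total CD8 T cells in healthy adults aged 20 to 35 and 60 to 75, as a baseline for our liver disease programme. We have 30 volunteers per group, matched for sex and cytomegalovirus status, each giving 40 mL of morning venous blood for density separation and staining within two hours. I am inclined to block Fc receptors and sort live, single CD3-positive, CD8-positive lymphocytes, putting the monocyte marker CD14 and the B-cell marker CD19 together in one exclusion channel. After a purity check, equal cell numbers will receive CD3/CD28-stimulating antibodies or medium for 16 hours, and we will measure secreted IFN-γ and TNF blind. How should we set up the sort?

The IFN-γ and TNF in each well will come from whichever cells pass the gates, so the comparison depends on those cells representing total blood CD8 T cells equally well at both ages. The exclusion channel deserves the closest look, because a purity check cannot reveal what was thrown away.

Genuine CD8 T cells can carry CD14 acquired from myeloid cells, notably in the liver (though laboratories disagree on their frequency there), and excluding them could remove a functionally distinct population from a tissue sample. These samples, however, are healthy peripheral blood, where such cells are rare. Events positive for both CD3 and CD14 or CD19 here are often T cells stuck to monocytes or B cells. Losing a tiny fraction of T cells should barely move bulk secretion, whereas admitting monocytes would add a potent source of TNF. The exclusion therefore helps.

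Staining CD3 could trigger some signalling or occupy sites needed by the stimulating antibody. But soluble antibody stimulates weakly without cross-linking, Fc receptors are blocked, and the monocytes are removed. Both groups receive the same staining, and the medium wells will reveal secretion caused by handling. I see little room for a spurious age difference there. Requiring CD3 also keeps out CD8-positive natural killer cells, another source of IFN-γ.

Older donors will generally have fewer naive cells and proportionally more memory cells, which produce these cytokines more readily within 16 hours. That would complicate a claim about ageing within a subset, but the question concerns total CD8 output, so the changing mixture is part of the answer. Cytomegalovirus, a major independent influence on that mixture, is already matched, while morning collection and prompt processing limit variation from timing.

I am confident that the proposed sort suits this comparison. Block Fc receptors, gate on live, single lymphocytes negative for CD14 and CD19, and collect the CD3-positive, CD8-positive cells as planned.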